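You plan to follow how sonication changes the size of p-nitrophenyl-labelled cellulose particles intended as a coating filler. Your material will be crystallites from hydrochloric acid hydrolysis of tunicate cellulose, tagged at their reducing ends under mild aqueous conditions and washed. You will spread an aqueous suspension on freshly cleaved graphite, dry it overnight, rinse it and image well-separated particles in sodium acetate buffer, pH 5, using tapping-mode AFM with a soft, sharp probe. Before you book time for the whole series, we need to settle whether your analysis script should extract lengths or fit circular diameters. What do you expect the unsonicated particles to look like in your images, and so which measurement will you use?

The starting material is tunicate cellulose, whose microfibrils are unusually thick and highly crystalline. Hydrochloric acid cuts them at accessible defects, which should leave stiff rods roughly ten to twenty nanometres thick and several hundred nanometres to a few micrometres long. For circles to be appropriate, something in the preparation would have to destroy or conceal that shape.

The label is the first departure from ordinary crystallites. It is aromatic and somewhat hydrophobic, but it sits only at reducing ends, and mild aqueous chemistry will not dissolve the lattice. It might encourage some end-to-end contacts, but it cannot plausibly roll a rigid crystal into a ball. Washing should remove most free reagent that could dry into round specks.

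Graphite and overnight drying could affect which particles stick, and individual cellulose chains might rearrange on that surface. These chains, however, are locked into crystals, and acetate at pH 5 will not release them. The probe will broaden the apparent width by perhaps tens of nanometres, far too little to disguise a micrometre-long rod. Graphite steps can resemble fibres, but they form terraces, whereas a rod stands above the surface on both sides.

Aggregation matters more. Hydrochloric acid leaves almost no surface charge, so the unsonicated sample will probably contain more bundles than the sonicated ones. An apparent fall in size could therefore reflect bundles separating as well as crystals breaking. Choosing well-separated objects helps, although a tight parallel bundle can still pass for one particle.

I expect long, slender, mostly straight rods, some kinked or bundled, and I would have the script extract contour lengths. I am very confident about the shape, though less sure how many isolated rods each field will offer. I would use scans wide enough to contain the longest particles whole, and record height alongside length so that the loss of bundles is not mistaken for shortening of individual crystals.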